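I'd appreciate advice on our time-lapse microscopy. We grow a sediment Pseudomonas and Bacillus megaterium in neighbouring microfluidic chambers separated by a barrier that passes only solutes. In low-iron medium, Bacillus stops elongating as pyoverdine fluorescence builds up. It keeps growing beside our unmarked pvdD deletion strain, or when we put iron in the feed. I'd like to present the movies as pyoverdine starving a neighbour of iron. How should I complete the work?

Perfuse Bacillus alone with HPLC-pure pyoverdine at the concentration it experiences beside the producer. Estimate that level with fluorescence standards in the same device and medium, then run doses on either side of it. Give other chambers solvent or iron-saturated pyoverdine.

Your movies show that arrest depends on an active pyoverdine pathway. A second diffusible product tied to that pathway could accumulate along with the fluorescence, vanish in the mutant and disappear with iron. Siderophores often do starve neighbours, and how often another product is responsible is unknown, so test your strain directly.

Then try separating the glow from the arrest. Grow the producer in low-iron glucose minimal and casamino acids media, quantify pyoverdine, and deliver the extracts in a common feed so that Bacillus sensitivity stays comparable. Continued elongation despite abundant pyoverdine argues against it acting alone.

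Your interpretation holds if realistic doses stop elongation, activity purifies with the pigment and iron loading relieves arrest. If cells merely slow a little, assay culture fractions and leave the inhibitor unnamed for now.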